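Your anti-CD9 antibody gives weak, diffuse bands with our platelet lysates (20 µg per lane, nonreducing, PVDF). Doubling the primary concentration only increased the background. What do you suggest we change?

We suggest checking sample preparation and transfer first, and returning to the original antibody dilution. CD9 is abundant in platelets, so 20 µg should give a strong band around 22 to 27 kDa, although some breadth is normal without reduction.

1. Check whether this small protein is passing through the membrane. Use methanol-activated 0.2 µm PVDF and 20% methanol in the buffer, starting at 100 V for 45 minutes for cold wet transfer. Probe a second membrane placed behind the first, and shorten the transfer if CD9 appears there.

2. Exclude stray reductant, which destroys many CD9 epitopes. Check both lysis and sample buffers, and keep reduced samples off the gel.

3. Improve extraction and resolution. Wash platelets free of plasma, lyse in RIPA with protease inhibitors, and clarify. Run 5, 10 and 20 µg on a 12 to 15% gel, comparing 70°C for 10 minutes with room temperature for 20. Sharper bands at lower loads indicate overloading.

4. Refresh the detection reagents. Block in 5% milk, incubate with primary overnight at 4°C, and use fresh secondary and substrate. A strip without primary will reveal background from the secondary.

If Ponceau shows sharp bands near 25 kDa but CD9 stays weak, send us the lot number, sample species and blot images so that we can investigate the antibody itself.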